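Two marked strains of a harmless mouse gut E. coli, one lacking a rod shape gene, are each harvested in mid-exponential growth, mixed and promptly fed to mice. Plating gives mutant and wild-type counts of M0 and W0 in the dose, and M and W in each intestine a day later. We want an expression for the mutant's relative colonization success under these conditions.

Let a and b be the net factors by which mutant and wild type multiply, including losses on entry. Then M = aM0 and W = bW0, so the competitive index is a/b = (M/W)/(M0/W0).

Entry losses depend on the cells' starting state. The index can therefore understate a defect when overnight culture temporarily restores a mutant's shape. Here both strains were dosed while growing, so that concealment does not apply. Calculate the ordinary index for each mouse and report its geometric mean for exponential inocula at one day.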